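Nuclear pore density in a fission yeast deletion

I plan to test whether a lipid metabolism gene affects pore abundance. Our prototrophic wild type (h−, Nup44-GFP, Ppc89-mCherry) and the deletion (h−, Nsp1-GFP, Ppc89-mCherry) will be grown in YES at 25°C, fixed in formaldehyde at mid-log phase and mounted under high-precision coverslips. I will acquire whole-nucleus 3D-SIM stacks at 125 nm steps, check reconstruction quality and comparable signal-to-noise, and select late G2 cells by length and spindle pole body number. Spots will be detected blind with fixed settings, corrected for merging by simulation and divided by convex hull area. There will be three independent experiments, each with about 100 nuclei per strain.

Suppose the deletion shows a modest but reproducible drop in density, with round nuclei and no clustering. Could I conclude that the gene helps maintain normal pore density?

A pore enters this count only if it assembles with the tagged protein, retains fluorescence through fixation and stays above the detection threshold during imaging. The question is whether anything besides the deletion makes that path differ between strains.

Altered lipid metabolism could change nuclear shape or growth. However, round nuclei make the convex hull a reasonable estimate of area, and selection by length and spindle pole body number limits cell cycle differences. Formaldehyde may shrink nuclei slightly, but both strains receive the same treatment, and nothing suggests unequal distortion. Neighbouring pores will sometimes merge at SIM resolution, although the simulation addresses this and the absence of clustering supports its use.

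The labels are harder to dismiss. Wild-type cells build every pore with Nup44-GFP, whereas deletion cells build every pore with Nsp1-GFP. Both proteins belong to the central channel, but they need not share copy number, incorporation efficiency or tolerance of a tag. Nsp1 also participates in a separate complex on the cytoplasmic side. A cell growing for generations with a mildly impaired fusion could assemble fewer pores or alter its nuclear size, regardless of the lipid gene. Alternatively, the same pores could have a different spread of brightness, so that fixed settings miss a different fraction.

Comparable signal-to-noise reduces the detection concern, but cannot show that the tags had equal effects before fixation. Either effect could plausibly produce a modest drop with normal morphology, and it would recur in all three experiments because marker and genotype always change together.

The drop therefore could not yet be attributed to the gene, since it risks reflecting the marker. The confounding is certain, although its size is unknown. Make one change: compare wild type and deletion carrying the same tagged nucleoporin allele, most simply by deleting the gene in the existing Nup44-GFP strain. If the drop persists there, it would support a role in maintaining pore density with reasonable confidence.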